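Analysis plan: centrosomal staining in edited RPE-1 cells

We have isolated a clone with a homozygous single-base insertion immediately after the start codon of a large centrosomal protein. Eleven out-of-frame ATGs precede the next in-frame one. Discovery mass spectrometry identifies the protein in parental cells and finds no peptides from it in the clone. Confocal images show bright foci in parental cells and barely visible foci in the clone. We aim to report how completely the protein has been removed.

We will treat the dim foci as possibly real, since neither intervening ATGs nor missing peptides exclude translation. Such alleles can retain up to roughly 10% of normal protein, although that figure rests on one protein and ours may differ.

We will independently delete the whole gene, verify the locus and transcript loss, and stain all three lines together. The residual fraction will be (clone − deletion)/(parental − deletion), using mean unsaturated intensities. We will call the foci background only if clone and deletion are indistinguishable across replicates.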